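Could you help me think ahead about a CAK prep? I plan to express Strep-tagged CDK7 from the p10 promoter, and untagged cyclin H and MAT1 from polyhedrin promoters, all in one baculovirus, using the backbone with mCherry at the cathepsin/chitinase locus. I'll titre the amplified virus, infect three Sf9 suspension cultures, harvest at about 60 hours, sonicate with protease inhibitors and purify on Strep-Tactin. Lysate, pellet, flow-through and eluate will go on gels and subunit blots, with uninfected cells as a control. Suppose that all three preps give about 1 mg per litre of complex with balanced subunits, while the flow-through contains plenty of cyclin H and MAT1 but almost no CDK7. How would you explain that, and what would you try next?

Strep-Tactin captures only the tagged subunit, so cyclin H and MAT1 reach the eluate by binding CDK7. The yield of trimer is therefore set by the scarcest subunit, and any surplus of the untagged partners washes through. Both promoters fire very late, but p10 often gives somewhat less protein than polyhedrin, and the three proteins will also differ in translation and stability.

Your result would most simply mean that soluble CDK7 is limiting. Its near absence from the flow-through shows that the tag is accessible and the resin is not saturated, while the balanced eluate shows that assembly works. Three matching preps make a chance poor infection unlikely.

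I would wonder whether plenty of CDK7 is made but ends up insoluble, since that would change the remedy. Your pellet blot already answers this. Only a large share of the CDK7 in that fraction would point to folding or lysis, and otherwise supply is the explanation.

Next, I would put Strep-CDK7 under polyhedrin or add a second CDK7 cassette. A quicker trial is to coinfect with a CDK7-only virus at a few ratios. Success would appear as more trimer and less cyclin H and MAT1 in the flow-through. If you overshoot, free CDK7 will copurify, and size exclusion will separate it. Meanwhile, 1 mg per litre of balanced CAK is a usable prep, so simply scaling up may meet your needs.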